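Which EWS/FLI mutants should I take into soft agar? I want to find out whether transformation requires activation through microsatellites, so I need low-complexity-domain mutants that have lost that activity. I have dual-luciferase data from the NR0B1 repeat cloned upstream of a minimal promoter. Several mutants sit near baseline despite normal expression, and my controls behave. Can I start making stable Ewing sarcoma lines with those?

The usual move is to treat those baseline mutants as nulls, but an isolated repeat can hide substantial activity. A mutant may fail there, reach wild-type levels on the native promoter and rescue a subset of endogenous targets. If yours formed colonies, you might wrongly conclude that microsatellite activation is dispensable.

First retest the entire panel on your reporter alongside about 1.6 kb of native NR0B1 promoter in a promoterless vector, keeping the same repeat allele and the transcription start site. Include wild type, empty vector, an EWS-domain deletion and repeat-free constructs.

Separately for each reporter, compute (F_mutant − 1)/(F_wild-type − 1), where F is firefly/Renilla relative to empty vector. Your candidate nulls are those within the deletion's replicate variation on both. Treat mutants that work on only one as context-dependent.

Then deplete endogenous EWS/FLI, add back representatives of each class and compare many targets with wild-type rescue, which is itself incomplete. Do this even for negatives, since the reporter mismatch is documented too thinly to know how common it is. Score colonies separately, because strong native-promoter activity doesn't guarantee transformation.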